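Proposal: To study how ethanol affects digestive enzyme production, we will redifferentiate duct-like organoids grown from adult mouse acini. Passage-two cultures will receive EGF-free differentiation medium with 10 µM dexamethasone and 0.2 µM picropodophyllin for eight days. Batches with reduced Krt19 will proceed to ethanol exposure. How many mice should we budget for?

Review: Batches qualify here by leaving one state, although the experiment needs them to reach another. Such criteria pass material that stalls on the way. In gene editing, a reporter with its own promoter can light up cells that make almost none of the corrective protein. Your ductal marker could likewise admit immature organoids, leaving little enzyme expression for ethanol to alter, however many mice you use.

Fix the schedule first. Both drugs initiate redifferentiation but, for unknown reasons, hinder later maturation. Continuous exposure lowers Krt19 while blunting the late rise in Amylase and Cpa1. Give them on days 0 and 2, then replace the medium completely, without either, on days 4 and 6. Qualify batches by day-8 enzyme transcripts, and calculate animal numbers from their variation between pilot mice.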